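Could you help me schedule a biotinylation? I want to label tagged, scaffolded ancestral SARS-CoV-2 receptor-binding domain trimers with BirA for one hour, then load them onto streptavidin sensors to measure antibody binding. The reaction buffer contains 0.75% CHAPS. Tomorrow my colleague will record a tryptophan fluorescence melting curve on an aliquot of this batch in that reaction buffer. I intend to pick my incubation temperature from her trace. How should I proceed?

Take the onset of unfolding from your colleague's trace and incubate comfortably below it, as you intended.

A melting value can mislead when it comes from other conditions. One scaffolded trimer of this domain has a reported melting point near 49 °C yet melts near 37 °C in 0.75% CHAPS. The detergent's part in that is unresolved, and findings on detergents vary from lab to lab, which is why people need to check their own material. Your colleague will be doing exactly that, with your batch in your reaction buffer. Her curve applies directly, and a detergent-free comparison would not alter your choice.

1. Find where the trace first bends away from the folded baseline. Use this point, since a large share of the protein has already unfolded by the midpoint.

2. Set the block several degrees below that bend. BirA is commonly used at 30 °C, so choose that if the trace leaves room. Otherwise work cooler and allow the enzyme more time.

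3. Set aside some unlabelled trimer as a control. Add BirA to the rest, with biotin, ATP and magnesium at the supplier's recommended concentrations, and incubate.

4. Remove free biotin by desalting or size exclusion into the same base buffer. Any left behind will compete for sites on the sensors.

5. Check labelling with a streptavidin gel shift. If it is incomplete, repeat with more enzyme or a longer incubation at the same temperature.

6. Load the sensors lightly and run your usual positive control antibody. Include the unlabelled trimer to reveal nonspecific loading, and a loaded sensor in buffer alone to correct for drift.

Book the block for tomorrow, read the temperature from her curve, and go ahead with the labelling.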